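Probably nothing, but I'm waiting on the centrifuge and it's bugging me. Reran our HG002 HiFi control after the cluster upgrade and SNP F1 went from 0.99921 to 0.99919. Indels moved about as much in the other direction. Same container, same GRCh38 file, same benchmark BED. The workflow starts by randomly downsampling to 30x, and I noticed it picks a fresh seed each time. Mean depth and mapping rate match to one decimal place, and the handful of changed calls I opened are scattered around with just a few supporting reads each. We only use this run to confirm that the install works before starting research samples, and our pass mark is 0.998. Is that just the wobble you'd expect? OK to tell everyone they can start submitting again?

Yes, that's ordinary wobble, and you can tell everyone to start submitting. A fresh seed picks different reads, so a few weakly supported calls flip either way, just as you saw. The change is 0.00002, and you are comfortably above your 0.998 pass mark.

When convenient, fix the seed or keep one downsampled BAM as the control input, so the next upgrade gets a like-for-like comparison.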